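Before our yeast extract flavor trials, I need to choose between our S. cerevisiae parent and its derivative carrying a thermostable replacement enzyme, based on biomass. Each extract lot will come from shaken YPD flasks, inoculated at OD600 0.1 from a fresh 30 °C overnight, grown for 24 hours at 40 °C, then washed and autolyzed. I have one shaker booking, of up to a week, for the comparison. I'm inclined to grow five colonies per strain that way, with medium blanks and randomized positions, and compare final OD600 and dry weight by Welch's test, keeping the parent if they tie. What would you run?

A single 24-hour reading can be a poor test of heat tolerance, because a slower strain may catch up once the faster one runs out of glucose. But you are choosing on what a flask yields at 24 hours, so an advantage that has vanished by harvest would give you no extra extract.

The 30 °C overnight raises a similar doubt. The parent arrives with enzyme folded at a comfortable temperature and may manage several doublings before heat damage tells. Serial passage at 40 °C could expose that, and your booking would allow it. However, every production lot will also start from a fresh 30 °C culture, so that head start belongs in the comparison. Passaging could favor the derivative for an endurance your process never needs.

Heat can enlarge cells or make them clump, so OD600 may track mass less faithfully than it does at 30 °C. Your dry weights cover that and should settle any disagreement. They will include dead cells, but the harvest is headed for autolysis, and any effect on taste is a matter for the flavor trials. Uneven heating matters this close to the yeast's upper limit, though randomized positions should keep both that and evaporation from systematically favoring a strain.

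Five colonies each gives you good power only for differences of about two standard deviations, or roughly 10% if flasks vary by 5%. I can't know your scatter in advance, and a small gain could be missed, but keeping the parent is a sensible outcome in that case.

I would run exactly what you propose: five colonies per strain, 24 hours at 40 °C, blanks, randomized positions and Welch's test. Take the derivative if its dry weight is clearly higher, otherwise keep the parent, and release the rest of the booking.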